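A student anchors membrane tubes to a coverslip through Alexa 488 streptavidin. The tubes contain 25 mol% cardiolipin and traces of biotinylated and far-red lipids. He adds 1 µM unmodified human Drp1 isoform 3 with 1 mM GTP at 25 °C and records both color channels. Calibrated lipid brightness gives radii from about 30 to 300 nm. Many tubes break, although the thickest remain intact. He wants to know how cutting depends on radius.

**1. Most people would begin by counting broken tubes in the lipid channel. Is that appropriate here?**

Yes. The Alexa 488 is on the streptavidin anchors, and the Drp1 is unmodified. There is just one population of enzyme, and its cutting is exactly what he wants to measure. He can analyze the movies he has without validating a fluorescent Drp1 probe.

**2. When would seeing cuts give false reassurance?**

It would do so if he mixed fluorescent Drp1 with unlabeled Drp1 and took severing as proof that the fluorescent molecules worked. Attaching Alexa 488 maleimide to Drp1's cysteines can practically abolish lipid-stimulated GTPase activity, and GFP at either end impairs the protein too. The unlabeled share may then do the cutting while fluorescence underreports the scaffolds.

Results with these probes differ from lab to lab, so anyone using one should check it alone for membrane binding and for faster GTP hydrolysis with cardiolipin liposomes. His experiment contains no such probe, so this concern does not explain the surviving tubes.

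**3. What steps should he follow, and how should he read the result?**

First, he lists every tube that was intact before protein arrived and records its starting radius. Second, he chooses one observation period for all movies. Third, he scores a tube as cut if its lipid signal separates and the ends retract within that period. Fourth, he sorts tubes into radius bins and divides the number cut by the total in each. Fifth, he checks a chamber without GTP for breakage caused by flow or illumination. Finally, he repeats the measurement in independent chambers and plots the fraction cut against radius.

Without adaptors, fission requires about 20 mol% cardiolipin, which his tubes exceed. It declines above a radius of 200 nm and fails above 250 nm. Survival of the thickest tubes is therefore expected, and he can report it as the ordinary size dependence of Drp1 fission.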